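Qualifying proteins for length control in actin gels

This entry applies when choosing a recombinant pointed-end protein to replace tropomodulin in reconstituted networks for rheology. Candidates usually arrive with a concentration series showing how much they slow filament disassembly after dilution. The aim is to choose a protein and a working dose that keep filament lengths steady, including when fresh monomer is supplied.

1. Test every candidate against growth before rejecting it. Preventing addition can require around a hundredfold less protein than slowing loss, so disassembly data can eliminate your best blocker.
2. Make dilutions spanning low nanomolar to micromolar, including a tropomodulin series. Micromolar points alone may miss the whole transition.
3. Incubate with 0.8 µM F-actin and 8 nM capping protein, which leaves only pointed ends available. Supply 2 µM monomer (8% pyrene) in polymerization buffer and record initial slopes.
4. Scale rates to the buffer control and fit r = 1 − A·c/(K + c) against concentration c. This separates potency, given by midpoint K, from completeness of inhibition, A. Analyze disassembly independently.
5. Check for nucleation, which can conceal inhibition, and for monomer binding or slowed barbed-end growth, which would point to another mechanism.
6. Set the dose from the growth curve for gels receiving monomer, and from the disassembly curve for gels being diluted. Never calculate one from the other, because the discrepancy is known in only one protein family and some candidates will fail both tests.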